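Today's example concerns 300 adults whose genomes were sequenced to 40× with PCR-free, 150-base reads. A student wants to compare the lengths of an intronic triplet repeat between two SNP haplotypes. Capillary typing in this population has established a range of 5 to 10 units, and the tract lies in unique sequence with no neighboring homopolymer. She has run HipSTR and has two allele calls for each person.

Can she use those calls? Recall what makes repeat genotyping go wrong at this depth. When an allele takes up much of a read, and especially when it is buried in something like an Alu, very few reads cross it and map reliably. A longer allele can then vanish from the genotype, and you would want deep long-read amplicons for everybody.

Now look at her locus. It is at most 30 bases long, in unique sequence. Allow 20 bases of anchor on either side, and the expected number of spanning reads is 20 × (150 − 30 − 40)/150, or about eleven for the longest allele. The shortest gets about thirteen. Both chromosomes are well represented, and nearly equally so.

So yes, she should go ahead with HipSTR. She applies the usual filters for call quality, depth and stutter, phases the repeat with the nearby SNPs, and compares the two length distributions. This is the job the caller was built for, and the data she already has will answer her question.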